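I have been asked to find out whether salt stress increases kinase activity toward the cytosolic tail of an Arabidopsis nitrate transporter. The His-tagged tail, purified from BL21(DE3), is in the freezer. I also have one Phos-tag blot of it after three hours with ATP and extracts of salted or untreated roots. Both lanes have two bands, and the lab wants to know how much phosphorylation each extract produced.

I could just quantify the upper bands, but what did the tail look like before it met any extract? E. coli can phosphorylate a recombinant protein that has no kinase domain, and Phos-tag cannot tell old phosphate from new. Any head start would inflate both values and shrink the fold effect of salt. Evidence on how often this happens is thin, so I need to test our batch.

I will run the stock with and without alkaline phosphatase on Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and fades with treatment means existing phosphate. In that case I will treat the batch, provided the kinase needs no priming phosphate. I will use untagged phosphatase and remove it by recovering the tail on Ni-NTA, since carryover would oppose the kinase. Then I will dialyze into kinase buffer without phosphate or EDTA and recheck.

Either way, I must repeat the assay with one batch, adding no-extract and time-zero lanes. With f = slow/(slow + fast), the number I owe the lab is f(end) − f(zero) for each extract.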